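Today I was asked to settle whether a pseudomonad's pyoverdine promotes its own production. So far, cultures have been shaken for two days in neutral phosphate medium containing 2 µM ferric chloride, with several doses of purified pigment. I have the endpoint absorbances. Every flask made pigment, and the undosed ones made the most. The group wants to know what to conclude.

This pattern can arise when ferric chloride leaves the controls starved of iron, while added pyoverdine feeds the other cultures. Relief from starvation then masks induction. I will therefore rerun both arms, adding pyoverdine first and fresh ferrous sulfate second, to 2 µM. That salt can keep controls repressed through two aerated days without any chelator, so the dose-subtracted effect may change sign. How widely this holds is uncertain. I will confirm that my controls grow with negligible pigment, and otherwise find the lowest iron concentration that achieves this.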